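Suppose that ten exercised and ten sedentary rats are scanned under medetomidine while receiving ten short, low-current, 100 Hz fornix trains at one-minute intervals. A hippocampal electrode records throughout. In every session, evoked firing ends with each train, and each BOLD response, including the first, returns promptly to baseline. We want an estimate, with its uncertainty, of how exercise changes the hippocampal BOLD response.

Subtracting group means is the standard estimator, and its weakness is that it can confuse a change in amplitude with a change in the mixture of response states. To see when that matters, write an animal's late response as

y = m + T × g + D × s + e.

Here m is the control response without afterdischarges, T is the exercise effect, g is 1 for exercised rats and 0 otherwise, and e is individual noise. The indicator s is 1 if the first train sets off afterdischarges, which shift later amplitudes by D.

If the groups contain afterdischarge fractions p1 and p2, averaging gives an expected difference of

T + (p1 − p2) × D.

Mixing also adds p × (1 − p) × D² to the variance of a group with fraction p. When hippocampal pathway stimulation prolongs the first response in about half of sessions, this term is near its maximum, and sessions should be classified before averaging.

In these rats, however, firing stops with the stimulus and every first response recovers promptly. Thus s is zero throughout, both extra terms vanish, and the plain difference estimates T. There is nothing to split, and the ordinary calculation follows.

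1. Convert each response to 100 × (signal / baseline − 1), with the 12 seconds before its train as baseline.
2. Average the stable responses, trains five to ten, to obtain one peak amplitude per rat. Look at the first train separately.
3. Subtract the sedentary mean from the exercised mean.
4. Calculate the standard error as √(v1/10 + v2/10), where v1 and v2 are the sample variances between animals.
5. Form a confidence interval from the t distribution with Welch's degrees of freedom.
6. Repeat for time to peak, which may change independently of amplitude.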